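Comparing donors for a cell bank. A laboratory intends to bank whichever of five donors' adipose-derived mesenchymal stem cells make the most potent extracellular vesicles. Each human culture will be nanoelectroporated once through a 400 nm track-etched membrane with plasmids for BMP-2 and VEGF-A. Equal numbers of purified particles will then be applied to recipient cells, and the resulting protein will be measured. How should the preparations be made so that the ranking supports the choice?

The mRNA content of a vesicle preparation depends on when its vesicles were released. In these cells, vesicle mRNA peaks some 8 h after poration and then diminishes rapidly, whereas secretion peaks at around 12 h. Prolonged collection lowers the message delivered in a fixed number of particles. A donor whose cells secrete heavily late in the collection could therefore rank poorly despite making well-loaded vesicles early on.

Neither of the convenient indicators corrects for this. Cellular mRNA remains elevated into the second day, and particle numbers surge after poration even in the absence of plasmid.

Give every culture the same early window. Transfer the cells at once to α-MEM with 2% exosome-depleted FBS at 37 °C, and recover the medium 16 h after each culture's own poration. Remove debris at 2000×g for 30 min, then carry out tangential flow filtration and size exclusion at 4 °C. Dose the recipients with equal particle numbers from these 0 to 16 h preparations, and bank the donor whose vesicles yield the most protein.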